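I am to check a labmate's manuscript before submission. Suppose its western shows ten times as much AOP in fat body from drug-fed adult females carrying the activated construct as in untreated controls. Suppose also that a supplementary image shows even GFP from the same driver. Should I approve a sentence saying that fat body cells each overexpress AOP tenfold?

Those two figures can't support the word "each". Activated AOP becomes strongly nuclear in only about a quarter of these cells despite even GFP, and a blot pools bright cells with dim ones.

I'll request AOP staining in several fed and control females raised like the blot samples. We need intensities for every cell identified by DAPI, plus the responding fraction, f, over a range of thresholds.

If the distribution moves as a whole, about tenfold per cell is fair.

If it splits, we can attempt R = [10 − (1 − f)r]/f for the responders, with r being the dim cells' level over baseline and cell sizes and baselines taken as similar. Were f a quarter and the dim cells unchanged, R would be 37. Were they doubled, it would be 34. R belongs in the paper only if the responders' whole-cell brightness relative to controls bears it out.

Until the images arrive, I'll change the sentence to "AOP rose tenfold on average across the tissue."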